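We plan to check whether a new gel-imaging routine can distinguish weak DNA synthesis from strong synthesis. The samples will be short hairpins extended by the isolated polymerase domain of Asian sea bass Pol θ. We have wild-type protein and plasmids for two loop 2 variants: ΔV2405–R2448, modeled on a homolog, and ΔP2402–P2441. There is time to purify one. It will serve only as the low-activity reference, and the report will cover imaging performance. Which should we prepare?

Purify ΔV2405–R2448, because it is severely impaired in hairpin extension. ΔP2402–P2441 retains roughly wild-type activity and would give little contrast.

The chosen deletion removes both the loop body and an arginine at the primer-contacting hinge. That becomes a problem when someone uses it to argue that the loop is required, since the defect comes from losing the arginine. Such a claim calls for comparison with an interior deletion and a construct restoring that one residue. Here the protein only has to supply weak synthesis, and the report assigns no function to any residue. The ordinary comparison of one mutant with wild type is sufficient.

The work will proceed as follows.

1. Verify the plasmid, purify the variant, and measure the concentration and purity of both proteins by the same methods so that equal amounts can be compared.
2. Titrate each from 0.5 to 500 nM with 1 μM hairpin carrying a poly-dT template, 100 μM dATP and 5 mM MgCl2. Incubate for 5 minutes at 37°C, then stop the reactions. Include a sample without enzyme.
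3. Separate the products on a denaturing gel. For each lane, subtract background and divide the extended-product signal by the total of extended and unextended signal.
4. Choose an enzyme concentration at which wild type gives clear extension and the variant gives much less. Avoid exposures that saturate the detector.
5. Prepare independent reactions at that concentration and process them with both the new routine and the usual manual measurement. Compare the gap between the two enzymes with the scatter among repeats.

We will use ΔV2405–R2448 as the sole impaired reference and accept the routine if it consistently separates the two enzymes and agrees with manual measurement.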